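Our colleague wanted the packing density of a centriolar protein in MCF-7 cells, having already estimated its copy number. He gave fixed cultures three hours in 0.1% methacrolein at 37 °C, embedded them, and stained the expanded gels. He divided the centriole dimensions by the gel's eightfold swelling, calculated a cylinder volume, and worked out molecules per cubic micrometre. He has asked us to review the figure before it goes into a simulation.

Scaling by the gel factor is the natural first move, but three hours of methacrolein leaves centrioles only about fivefold wider. His cross-sectional area is therefore too small, inflating density about 2.5-fold, or fourfold if length is equally affected. He should repeat with 7–10 minutes of separate anchoring at the same concentration and temperature, then wash immediately, since even 20 minutes reduces expansion. That window has limited support, so before recalculating he should confirm that expanded diameter divided by an independent native diameter for the same marker matches the gel factor.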